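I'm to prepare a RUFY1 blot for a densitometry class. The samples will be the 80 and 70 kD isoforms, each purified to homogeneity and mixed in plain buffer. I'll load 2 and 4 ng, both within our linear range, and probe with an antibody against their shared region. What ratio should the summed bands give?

Saturation comes to mind first, but both loads are in range. I am also adding bands on the strength of their sizes, which misleads when something else migrates with the target. In HeLa lysate, sc-398740 gives a 70 kD band that resists RUFY1 knockdown. Including it shrinks fold changes, so there I'd measure only the 80 kD band and call it the long isoform.

For that to happen, though, the lane must contain another protein for the antibody to bind. Mine will hold two pure RUFY1 isoforms and buffer, so both bands are RUFY1 and both will double. I'll subtract background from each, add them as usual, and expect a ratio close to two.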